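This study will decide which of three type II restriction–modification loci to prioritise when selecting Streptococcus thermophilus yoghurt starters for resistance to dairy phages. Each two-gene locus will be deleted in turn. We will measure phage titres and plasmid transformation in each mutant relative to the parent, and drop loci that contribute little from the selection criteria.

Each plaque or colony represents DNA that survived all the host's active defences. Losing a methyltransferase can derepress a methylation-dependent nuclease, making a valuable locus look dispensable. This is not established in dairy starters, so each mutant, even one that plaques well, will receive equal amounts of plasmid from itself, the parent and E. coli. Where self-derived plasmid clearly outperforms parental plasmid, we will test methyltransferase restoration against empty vector and build an endonuclease-only mutant. That locus will then be ranked by the new mutant's phage titre divided by the parent's.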